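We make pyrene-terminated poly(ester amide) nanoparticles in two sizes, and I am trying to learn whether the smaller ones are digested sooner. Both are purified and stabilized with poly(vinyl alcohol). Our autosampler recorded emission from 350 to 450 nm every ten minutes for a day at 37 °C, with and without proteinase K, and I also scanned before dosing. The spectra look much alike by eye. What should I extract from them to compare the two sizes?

Extract the time at which I(387 nm)/I(376 nm) reaches its maximum in each cuvette. The change is only about 10%, so it is easy to overlook in overlaid spectra.

Check the two band positions, calculate that ratio for every scan, and subtract the predose value. Your intact particles will probably sit near 0.61, which is already water-like. Digestion should push them upward to about 0.67–0.69, so do not search for the decrease associated with pyrene leaving micelles. Accept a gain of roughly 0.03–0.08 as degradation if it develops after dosing and is missing from the enzyme-free traces.

The size that tops out earlier is degrading faster. Avoid comparing the last scans or fitting a single exponential, because the ratio can drop partway back while breakdown continues. The maximum is also too early to count as completion, and its height does not tell you the fraction digested.

This behaviour is documented for few polymers. Test yours in 2 mM NaOH for 24 hours at 37 °C, and back up the ranking with light scattering count rates at fixed settings.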